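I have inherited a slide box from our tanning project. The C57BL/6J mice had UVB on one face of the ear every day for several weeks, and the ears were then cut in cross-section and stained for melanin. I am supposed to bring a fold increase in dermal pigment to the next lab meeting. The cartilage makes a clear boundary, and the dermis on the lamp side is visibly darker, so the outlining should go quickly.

Compare each face, and the two added together, with sham-irradiated mice. That means my first job is to find the sham blocks and have them stained and thresholded alongside treated sections.

I would have liked to divide the dark side by the pale side, but this regimen can push shaded dermis below its normal melanin content while the total barely moves. Starting from equal faces, a gain of one third and a matching loss would look like a doubling.

I will measure melanin-positive area per millimeter of ear, since I can add those values, and keep the epidermis separate. After averaging within mice, I will have exposed and shaded group means, E and S, and their anatomical counterparts in shams, E0 and S0. My slide should show E/E0, S/S0 and (E + S)/(E0 + S0), with confidence intervals. Only the last can establish a net gain.

The shaded-side loss rests on one laboratory's work, so S/S0 is also my check on it. If nobody kept shams, all I can present is an asymmetry.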